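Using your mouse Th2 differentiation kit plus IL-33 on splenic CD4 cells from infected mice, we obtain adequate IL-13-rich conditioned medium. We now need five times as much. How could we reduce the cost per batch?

The biggest saving is probably dropping the kit. If this is a helminth infection, the primed Th2 cells expand in IL-2 plus IL-33 without IL-4 or anti-IFN-γ, and anti-CD3/CD28 leaves fewer IL-33-responsive ST2+ cells.

- Culture for five days in uncoated vessels with 100 U/ml IL-2 and 25 ng/ml IL-33, keeping cells near 0.5 to 1 million/ml. Adding draining nodes gives more Th2 cells per mouse.
- For other infections, activate with bulk reagents: 2 µg/ml coated anti-CD3, 1 µg/ml anti-CD28, 10 ng/ml each of IL-2 and IL-4, and 5 to 10 µg/ml anti-IFN-γ. After two or three days, expand in flasks with IL-2.
- For collection, use 10 ng/ml IL-33 with IL-2 or IL-7 at 2 million cells/ml for 48 hours. Refeed for a second harvest if viability holds.

More ST2+ cells may not mean more IL-13, so compare a small batch with the kit by ELISA before scaling up. If yield drops, keep the kit for activation only. If you only need IL-13 activity, recombinant protein may be cheaper still.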